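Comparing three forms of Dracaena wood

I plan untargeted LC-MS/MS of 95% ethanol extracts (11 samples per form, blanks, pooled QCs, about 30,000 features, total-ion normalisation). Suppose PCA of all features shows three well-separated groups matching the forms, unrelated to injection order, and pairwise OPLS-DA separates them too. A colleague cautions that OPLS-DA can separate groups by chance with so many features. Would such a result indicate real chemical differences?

With 22 samples per comparison and 30,000 features, I would expect OPLS-DA to separate even arbitrary labels. Roughly 1,500 features could pass p < 0.05 by chance, so its score plot alone would tell me little.

PCA, however, never sees the labels. With 33 samples there are 32 possible components, and independent noise would spread about evenly, at roughly 3% of the variance each. Correlated adducts and isotopes make that less even, but give noise no reason to follow wood form. Even if three clusters of eleven arose spontaneously, the chance of their matching the forms exactly would be roughly one in twenty trillion. Overfitting cannot explain that agreement.

Could the measurement itself create the groups? Drift is unlikely because separation is unrelated to injection order, and the pooled QCs and blanks provide further checks. Total-ion normalisation matters more for individual features. If abundant resin compounds made up half the signal in one form and were absent from another, unchanged compounds could appear halved, and ion suppression or saturation could distort them further. But that requires a large chemical difference to begin with.

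So yes, I would read this result as real chemical differences among the ethanol extracts of the three sampled forms, with PCA providing the main evidence. Your colleague's caution applies to using OPLS-DA to select markers, for which I would use cross-validation and label permutation, then confirm the leading features by MS/MS and treat their fold changes as relative abundances.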